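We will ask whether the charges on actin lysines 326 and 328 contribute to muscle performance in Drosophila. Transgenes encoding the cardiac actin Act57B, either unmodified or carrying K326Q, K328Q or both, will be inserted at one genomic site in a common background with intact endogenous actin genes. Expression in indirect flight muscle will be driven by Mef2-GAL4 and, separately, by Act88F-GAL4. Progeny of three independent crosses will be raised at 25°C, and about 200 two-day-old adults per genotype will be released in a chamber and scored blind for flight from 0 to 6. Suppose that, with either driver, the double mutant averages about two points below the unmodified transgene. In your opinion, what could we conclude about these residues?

My first thought is that flight muscle normally uses Act88F, so supplying Act57B might impair flight by itself. However, the isoforms differ at only a few percent of their residues, and the transgene competes with two very highly expressed endogenous copies. The unmodified control also carries the same isoform burden from the same site. To spoil the comparison, that burden would have to push the controls near the bottom of the scale, yet a two-point gap shows that they retain room to fall. Seeing the gap with both drivers is further reassurance.

As for its size, if individual scores have a standard deviation of roughly two, 200 flies per group give a standard error on the difference of about 0.2. Variation between crosses will enlarge that, but is unlikely to explain a third of the scale.

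I also wonder whether glutamine tests charge alone, since it changes side-chain length and hydrogen bonding too. These lysines are exposed, so misfolding seems unlikely, and they lie where actin contacts acidic tropomyosin. Each tropomyosin spans seven actins, so even if only roughly one subunit in ten were mutant, about half the tropomyosins would meet one. A dominant electrostatic effect is therefore plausible.

I would conclude that at least one of these lysines matters for normal flight muscle performance, most likely through its positive charge. The single mutants will show whether one dominates or both contribute. Weakened tropomyosin inhibition is a reasonable explanation, though flight scores alone cannot separate altered regulation from structural damage.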